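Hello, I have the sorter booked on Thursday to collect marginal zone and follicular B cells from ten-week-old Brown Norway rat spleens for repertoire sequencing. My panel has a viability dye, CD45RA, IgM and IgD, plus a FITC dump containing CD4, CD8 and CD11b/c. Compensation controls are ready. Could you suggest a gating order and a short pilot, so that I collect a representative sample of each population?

Change the dump before Thursday by swapping CD4 for TCRαβ. CD4 is safe there in mice, but most rat marginal zone B cells are positive for it, and almost half rival CD4 T cells in brightness. You could send half or more of that population to waste and sequence a CD4-low remainder, while the follicular tube fills normally.

1. For the pilot, stain whole splenocytes with each candidate dump antibody separately, including CD4 for comparison. Inspect both B-cell subsets and reject any reagent that labels either.
2. If the CD4 signal looks suspicious, try both OX-35 and OX-38, exclude CD11b/c-positive and OX-62-positive events, and confirm it using CD45RA-positive, HIS57-bright cells as a second marginal zone definition.
3. On the day, gate live singlets, then dump-negative cells, then CD45RA-positive cells. Collect IgM-high, IgD-low cells as marginal zone and IgD-high cells with lower IgM as follicular.
4. Divide the number collected by the number loaded for each subset. The two recoveries should be similar.

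The pilot matters because the evidence covers few strains, and the expected loss is extrapolated from staining.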